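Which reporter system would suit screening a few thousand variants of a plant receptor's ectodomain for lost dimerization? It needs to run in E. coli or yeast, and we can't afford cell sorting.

I'd use the yeast split-ubiquitin system, with the ectodomain on a transmembrane helix and the reporter halves in the cytosol. Plant ectodomains usually need disulfides and glycosylation, which the yeast secretory pathway provides, and the growth and lacZ readouts need only plates.

Use a yeast signal peptide, keep the native helix, and replace the intracellular domain with Cub and its transcription factor on the bait and NubG on the prey. First check that wild type clearly beats an unrelated receptor and a construct lacking the ectodomain, since the helix alone can drive association. If dimerization needs a ligand or coreceptor, you'll have to supply that too.

For the screen itself:

- Build the prey library by gap repair in yeast, aiming for about one amino acid change per clone. This tests mutant against wild type, so retest homodimer hits with both copies mutated.
- Select only for the plasmids at first, because the clones you want won't grow on interaction plates.
- Array at 384 per plate and pin onto medium lacking histidine at two or three 3-AT concentrations, chosen from a pilot spanning roughly 0 to 50 mM. Three thousand clones fit on about ten plates per condition, including controls.
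- Score after three to five days at 30 °C, then sequence and blot the poor growers.

Most apparent hits will be stops, frameshifts or misfolded proteins. A C-terminal fluorescent tag on the prey lets you discard truncations with a plate reader, and mapping the remainder onto a structural model helps, since true interface mutations tend to cluster on the surface.

If the partner can be made as a soluble protein, yeast display with magnetic beads and pooled sequencing is a good alternative, and the better choice when you need to add ligand, although weak binding calls for a multivalent partner. I'd choose an E. coli system such as BACTH or a ToxR fusion only if your ectodomain is known to fold in the periplasm without glycans.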